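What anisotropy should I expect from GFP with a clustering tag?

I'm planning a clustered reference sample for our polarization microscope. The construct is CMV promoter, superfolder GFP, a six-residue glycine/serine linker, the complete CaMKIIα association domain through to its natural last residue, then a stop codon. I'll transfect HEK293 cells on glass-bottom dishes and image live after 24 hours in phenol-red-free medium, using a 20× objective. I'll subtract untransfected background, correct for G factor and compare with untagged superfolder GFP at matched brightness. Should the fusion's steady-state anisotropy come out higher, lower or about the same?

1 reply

Two effects compete here. The association domain assembles into stacked rings of twelve or fourteen subunits, and slower tumbling raises anisotropy. But free GFP already takes tens of nanoseconds to reorient in cytoplasm and emits within about three, so it loses little polarization to rotation. Even complete immobilization would gain you only around ten percent, and your flexible linker will give some of that back.

Energy transfer between GFPs has much more room to act. Without the kinase domain and its long connecting region, your fluorophores sit on short tethers around a hub roughly eleven nanometers across. Each should have neighbors near the GFP-to-GFP Förster distance of a little under five nanometers. Those neighbors point in different directions, so even one transfer erases much of the original polarization. Some chromophores will still be immature at 24 hours, but superfolder matures quickly enough that most should have a working partner.

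Could the cells spoil that arrangement? HEK293 cells have their own CaMKII subunits, which can join the rings and space out the GFPs, but CMV-driven expression should swamp them. Keeping the natural C terminus exposed also deserves a thought, since a terminal targeting signal could send the fusion somewhere unexpected. However, that same end is exposed in the native cytosolic kinase, and your construct creates no new one. The assembled rings will largely stay out of the nucleus, which changes the picture without reversing the comparison.

As for the reference, superfolder GFP has at most a weak tendency to dimerize, and at ordinary expression levels its molecules are tens of nanometers apart. It should behave as a monomer with high anisotropy. Any polarization mixing from the 20× objective will be modest and shared by both samples.

Expect the fusion to come out clearly lower, because homo-FRET outweighs the slower rotation. I am confident of the direction, though the size depends on how the barrels pack. Build and image it as you describe.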